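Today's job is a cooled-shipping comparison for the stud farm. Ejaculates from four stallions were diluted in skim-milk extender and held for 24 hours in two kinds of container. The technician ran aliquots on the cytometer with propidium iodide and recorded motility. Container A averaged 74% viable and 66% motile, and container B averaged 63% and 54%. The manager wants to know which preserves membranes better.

The standard analysis gates single sperm and counts those excluding propidium iodide, and its weakness is that anything in a clump goes uncounted. That matters in capacitating medium, where albumin, bicarbonate and calcium promote head-to-head sticking among motile cells, leaving too many dead ones in the gate.

These samples were held in milk extender, though, where I don't expect that selective sticking. The numbers agree. Viability minus motility is plus eight points for A and plus nine for B, as it should be when some living sperm aren't swimming. Losing the swimmers would push those differences negative.

I'll use the live-stained data as they are. After excluding debris and applying the same gates throughout, I'll divide dye-negative sperm by all gated sperm. Then I'll take A minus B within each stallion and report the mean difference with its confidence interval, alongside motility. A leads by eleven points on average, but with only four animals I should show the manager whether that holds for each horse.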